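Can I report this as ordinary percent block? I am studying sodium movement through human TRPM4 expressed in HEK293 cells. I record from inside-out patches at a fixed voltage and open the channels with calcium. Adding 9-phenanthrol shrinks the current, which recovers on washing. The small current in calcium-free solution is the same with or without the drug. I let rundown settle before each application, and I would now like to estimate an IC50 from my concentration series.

Yes, the standard calculation suits your recordings.

The time to worry about 9-phenanthrol is when sodium is read with the dye SBFI, because their spectra overlap and the drug can linger in cells. A related difficulty arises when a blocker shifts the resting signal, as high-dose TPPO and nicotine do in HGT-1 cells. In those cases the change in signal is an unreliable measure of block, and channel knockdown should carry the argument.

You are measuring current, so there is no fluorescence for the compound to contaminate. Your calcium-free baseline also stays where it was.

Subtract that baseline from every reading. For each patch and concentration, calculate percent block as 100 × [1 − I(drug)/I(control)], taking the control as the average of the currents before application and after washout. Keep voltage, calcium and solvent concentration constant across the series. Fit a Hill curve, then report the IC50, slope, confidence intervals and number of patches. You do not need a silencing experiment to make this measurement.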